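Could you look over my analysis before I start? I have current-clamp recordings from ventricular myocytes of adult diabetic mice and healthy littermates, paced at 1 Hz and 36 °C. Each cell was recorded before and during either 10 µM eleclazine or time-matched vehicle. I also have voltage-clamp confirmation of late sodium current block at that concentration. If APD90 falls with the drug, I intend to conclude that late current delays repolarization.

Your blocker is eleclazine, which is selective enough to support that reading. Trouble arises with 30 µM ranolazine, which lengthens mouse APD90 despite late current block and minimal IKr, presumably through other channels. That concern does not apply to your recordings, so proceed as planned.

For every cell, divide the change in APD90 by its baseline and multiply by 100. Compare drug with vehicle in each group, accounting for cells from the same mouse. Shortening beyond vehicle supports your conclusion, including in the healthy littermates, where it is also expected.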